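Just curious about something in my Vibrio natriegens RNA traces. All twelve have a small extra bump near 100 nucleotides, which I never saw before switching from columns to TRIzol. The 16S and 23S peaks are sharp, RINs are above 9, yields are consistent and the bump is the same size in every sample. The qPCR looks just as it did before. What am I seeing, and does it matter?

You are almost certainly seeing the cells' own small RNAs, mainly tRNA at about 75 to 90 nucleotides and 5S rRNA at about 120. Nothing is wrong. Standard silica column protocols lose most RNA below roughly 200 nucleotides, while TRIzol followed by precipitation retains it. These species often merge into one bump on a standard total RNA trace, and a fast grower like V. natriegens makes plenty of both.

Degradation would give you a raised baseline or smear, a shrinking 23S peak and usually some variation between samples. Sharp rRNA peaks, RINs above 9 and an identical bump in all twelve are what good TRIzol preparations look like.

It makes no practical difference to your qPCR, so carry on without any extra cleanup. There are just two situations in which it is worth remembering:

- If you compare these samples directly with the old column preparations, the small RNAs now count towards the measured concentration, so each nanogram contains slightly less mRNA. Reference gene normalisation takes care of that, though it is still best to use one extraction method within a comparison.
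- If you send them for RNA-seq, tell the facility how they were extracted. A standard column cleanup will remove most of the small fraction if they prefer, but skip that step if you are interested in small regulatory RNAs, which you would lose along with it.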